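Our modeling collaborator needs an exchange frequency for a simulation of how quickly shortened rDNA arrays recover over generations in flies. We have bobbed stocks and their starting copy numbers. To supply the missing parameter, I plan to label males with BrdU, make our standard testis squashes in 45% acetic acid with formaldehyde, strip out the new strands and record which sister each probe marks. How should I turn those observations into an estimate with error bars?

Your largest avoidable error may enter at fixation, and a confidence interval will not capture it. The assay assumes that probes bind only where a BrdU-containing strand has been removed. Fixing in 45% acetic acid can violate that assumption within five minutes, most likely through breaks that let exonuclease digest parental strands as well. Stray signal could add apparent exchanges or mask true ones, and the simulation would carry that bias through every generation.

Switch to 13% acetic acid/4% formaldehyde for 4–5 minutes. One milliliter takes 250 µL of 16% formaldehyde, 130 µL of glacial acetic acid and 620 µL of water.

Next, run unlabeled bobbed males from dissection through hybridization. Expect virtually no signal. If you see some, step the acid down until it disappears while sisters remain distinguishable. This check matters because the concentration comes from working experience, and no correction factor has been established for high-acid slides.

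Then divide the chromosomes showing exchange by all scorable labeled chromosomes, and bootstrap by male to give your collaborator an interval.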